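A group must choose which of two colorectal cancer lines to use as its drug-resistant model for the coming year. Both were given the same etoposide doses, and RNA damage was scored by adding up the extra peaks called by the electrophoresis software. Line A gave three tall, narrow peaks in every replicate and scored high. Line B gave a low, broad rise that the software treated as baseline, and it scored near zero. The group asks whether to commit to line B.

The two lines differ in the shape of their damage, and line A's narrow peaks call for a Mycoplasma test before any ranking.

To see why, consider what the score measures. Fragments of similar length pile into peaks with total area P, while fragments of varied length spread into a diffuse area D. The software counts only P. Yet clean cells under chemotherapy typically produce mostly D, and infection can shift the pattern toward P. The score could therefore be ranking infection, with every replicate of a stock agreeing.

Counting both gives the appropriate measure:

Disruption index = (P + D) / (28S area + 18S area).

Infection may also increase the total by an unknown amount, so rescoring alone is insufficient. Test both cultures by PCR and repeat with clean cells if either is positive. Shape alone cannot settle the matter, because apoptosis also produces narrow peaks.

Then calculate the index with fixed boundaries and normalize to each line's untreated control. Since cells can die with little disruption, call B resistant only if cell counts and regrowth after drug removal support it.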